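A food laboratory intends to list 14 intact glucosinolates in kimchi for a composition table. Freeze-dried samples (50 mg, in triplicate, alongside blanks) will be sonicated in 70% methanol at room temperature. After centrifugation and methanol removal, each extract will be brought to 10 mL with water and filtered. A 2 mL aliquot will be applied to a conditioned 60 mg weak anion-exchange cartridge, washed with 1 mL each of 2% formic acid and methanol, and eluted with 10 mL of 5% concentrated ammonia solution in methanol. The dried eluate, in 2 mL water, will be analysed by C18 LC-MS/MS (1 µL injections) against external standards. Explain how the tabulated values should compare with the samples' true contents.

External standards do not pass through the cartridge, so any loss there would lower the tabulated values directly. A large loss would require poor retention, incomplete elution or decomposition.

All 14 glucosinolates carry a sulfate group that stays negatively charged in 2% formic acid, while the sorbent's amines are protonated, so they remain bound through both small washes. The load represents only 10 mg of kimchi, and its chloride and lactate are held less strongly than organic sulfates. Ammonia then neutralises the amines, and 10 mL is dozens of bed volumes, ample for elution. Brief contact with dilute methanolic ammonia is mild treatment, and the ammonia evaporates early during drying. None of these steps is likely to remove much, and a routine spiked sample would put a figure on the recovery.

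The tabulated values should therefore be close to the true contents, perhaps slightly low from ordinary handling losses, and suitable for a composition table. Each 1 µM measured corresponds to 0.2 µmol/g dry weight.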